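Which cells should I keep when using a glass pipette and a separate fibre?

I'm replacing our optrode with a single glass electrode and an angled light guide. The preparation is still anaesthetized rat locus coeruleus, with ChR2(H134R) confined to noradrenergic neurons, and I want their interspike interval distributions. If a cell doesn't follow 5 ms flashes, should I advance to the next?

Try 1 s pulses first, starting around 20 mW at 445 nm, and stay with the cell if it fires above baseline. Some opsin-expressing neurons in rat locus coeruleus respond too slowly for brief flashes, whichever electrode you use. Note the duration each needs.

Experience varies from lab to lab, so check in your own slices that long pulses don't excite unlabelled neighbours, and report slow cells separately if they do. Expect only labelled cells to be excited, then include your slow responders in the interval analysis as provisionally tagged.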